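When does a blank result hide a working process?

A phage can multiply in a bacterial strain yet make no plaques, the clear spots in a bacterial lawn. Plaques also need round after round of spread through agar, so counting them misses some true hosts.

Likewise, T cells can kill tumour cells without measurably dividing, possibly because division needs stimulation that the tumour doesn't supply. A screen for division therefore discards some killers. Both tests demand a second achievement before crediting the first.

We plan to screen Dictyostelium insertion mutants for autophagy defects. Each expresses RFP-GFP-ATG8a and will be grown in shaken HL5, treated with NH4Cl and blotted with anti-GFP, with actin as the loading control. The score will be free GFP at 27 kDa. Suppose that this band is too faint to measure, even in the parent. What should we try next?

This score also asks for two achievements, and work that stops after the first goes uncounted. Removing ATG8a corresponds to making progeny or killing a target, while separating GFP from RFP corresponds to spreading or dividing. Without that separation, healthy and defective strains all read near zero, and the screen loses its hits.

In NH4Cl-treated Dictyostelium, the autophagy-dependent product can be intact RFP-GFP, with no detectable free GFP. The phage and T cell cases need another assay, but here another band will do.

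1. Treat candidates, parent and a known autophagy mutant with 100 mM NH4Cl twice for two hours each, keeping untreated controls.
2. Retain 20–100 kDa on the blot.
3. Identify full-length reporter near 70 kDa and RFP-GFP near 54 kDa with anti-GFP and anti-RFP.
4. Subtract background and compare strains by RFP-GFP / (RFP-GFP + full-length).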